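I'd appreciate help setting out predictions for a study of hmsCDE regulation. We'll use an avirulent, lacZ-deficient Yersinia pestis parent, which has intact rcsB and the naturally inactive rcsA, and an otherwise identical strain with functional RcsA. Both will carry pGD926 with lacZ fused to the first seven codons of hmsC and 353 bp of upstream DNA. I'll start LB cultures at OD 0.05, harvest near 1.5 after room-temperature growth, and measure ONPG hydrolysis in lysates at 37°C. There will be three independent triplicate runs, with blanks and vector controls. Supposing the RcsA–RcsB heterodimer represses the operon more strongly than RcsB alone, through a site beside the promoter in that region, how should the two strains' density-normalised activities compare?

I'm comparing two ratios of LacZ activity to cell density, so I need to ask what differs between the strains besides repression. The promoter fragment, translation start and enzyme are identical. Assaying at 37°C affects both lysates equally and cannot change the regulation that occurred during room-temperature growth.

Could the plasmid misrepresent the chromosome? A fragment can omit regulatory sites, and extra copies can titrate a repressor. Here, though, the relevant site is included, and pGD926 is a low-copy vector. A handful of extra sites would have to soak up most of the heterodimer to erase the difference, which seems unlikely. Copy number cancels only if it is similar in both strains, but I see no reason for RcsA to raise it enough to offset repression. Plasmid context could alter the fold change while leaving its direction intact.

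The denominator deserves a thought too. Functional RcsA suppresses biofilm formation, so the parent may clump more at room temperature, and optical density errors need not cancel. Cells left on the flask wall are missing from both the density reading and the lysate, so they matter little. Suspended clumps would tend to make me underestimate the parent's biomass, slightly exaggerating its activity. In shaken, well-resuspended cultures I would expect a modest error, and normalising to lysate protein would check it if clumps were visible. Harvesting at the same density after about five doublings also limits differences in growth phase and enzyme inherited from the inoculum.

I therefore predict lower density-normalised β-galactosidase activity in the strain with functional RcsA than in the parent, with vector controls near background. After background subtraction, the RcsA-to-parent ratio should be below one, although the premise doesn't fix how far below. That ratio reports the additional repression conferred by RcsA in cells that already contain RcsB.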